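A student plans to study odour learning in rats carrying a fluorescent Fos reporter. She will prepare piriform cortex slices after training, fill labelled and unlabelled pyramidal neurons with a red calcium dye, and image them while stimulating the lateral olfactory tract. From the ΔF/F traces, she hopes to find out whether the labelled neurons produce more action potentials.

Most people would begin by dividing every trace by one standard single-spike response.

**Question 1. Why might that mislead her?**

It assumes equal signal per spike. In CA1 slices from young mice of one Fos-GFP line, loaded with Cal-590 dextran at room temperature, labelled cells give smaller peak ΔF/F for identical spike counts. Their decay times are similar, so normal kinetics would not warn her. The cause is unresolved, and the effect is something to check for in rat piriform cortex. If present, it could hide extra firing in labelled cells at any sample size.

**Question 2. What should she measure first?**

She should patch and image adjacent labelled and unlabelled neurons from several rats, using her intended preparation, temperature, dye, optics and delay after training. With 4-ms current pulses at 50 Hz, she should elicit 1, 3, 5, 7 and 9 spikes. She then compares peak and integrated ΔF/F per recorded spike, along with the share of spikes her analysis recovers at experimental noise. This reveals a bias without explaining it. Agreement with narrow confidence intervals permits shared settings, for those conditions and that delay alone.

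**Question 3. What should she do if the groups differ?**

Rescaling is the first thing to attempt, though its reliability is not established. She calculates g as the labelled-to-unlabelled ratio of integrated signal per spike, and then uses:

Estimated firing ratio = (labelled ÷ unlabelled integrated ΔF/F per second) ÷ g.

Responses must add roughly linearly, and g must be the same during tract stimulation. She should propagate uncertainty across rats and quote a range if g shifts with spike number. Electrical recording is the alternative, and gives directly comparable rates. If neither route is open, she should report transient rate, amplitude, duration and integral, and make no claim about action potentials.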